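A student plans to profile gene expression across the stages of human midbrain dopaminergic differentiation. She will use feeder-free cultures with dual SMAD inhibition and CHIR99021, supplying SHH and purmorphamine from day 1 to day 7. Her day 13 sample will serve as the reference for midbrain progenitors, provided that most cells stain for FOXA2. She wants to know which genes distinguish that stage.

Purmorphamine stops six days before sampling, and nobody is checking EN1.

**What could she miss?** Exposure sufficient for FOXA2 can leave EN1 low, so her reference might poorly represent midbrain progenitors.

**What does longer exposure change?** In at least one human line, it markedly increases day 13 EN1 positivity, to roughly half the cells, while high FOXA2, LMX1A and OTX2 percentages stay level.

**What should she do?** She should stain a pilot and, if EN1 is low, maintain 2 µM purmorphamine throughout patterning, then sequence the schedule with better EN1/LMX1A co-expression.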